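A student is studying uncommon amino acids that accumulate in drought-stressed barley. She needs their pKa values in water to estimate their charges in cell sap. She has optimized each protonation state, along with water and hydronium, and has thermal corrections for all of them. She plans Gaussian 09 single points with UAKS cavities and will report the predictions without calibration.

**Which detail matters?** Her anions and zwitterions leak density beyond their cavities, and nothing fitted absorbs IEF-PCM's upward bias.

**What should she run?** Every species needs `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Bigger bases usually hurt. Proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M).

**What does she gain?** Typical error falls about 0.5–1 unit, but only with the escaped-charge compensation that `ICOMP=4` supplies. The evidence is narrow, so she should also calculate known amino acids.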